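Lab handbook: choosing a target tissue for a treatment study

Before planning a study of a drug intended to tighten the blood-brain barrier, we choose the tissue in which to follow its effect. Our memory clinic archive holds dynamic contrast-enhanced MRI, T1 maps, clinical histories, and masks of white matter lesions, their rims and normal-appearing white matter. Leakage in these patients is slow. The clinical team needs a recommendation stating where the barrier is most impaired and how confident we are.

Ranking tissues by Patlak slope (PS) can select the one with the most vessel wall, because PS approximates permeability times surface. Steps 4 and 5 matter most to the recommendation.

1. Clean the lesion masks, for example by dropping voxels with cerebrospinal fluid probability above 0.05 or T1 above 4000 ms. Fluid can inflate lesion PS.
2. Fit each patient's region-averaged curves, which limits noise. Keep both PS and the intercept, plasma volume (vp).
3. Compare both across tissues. Labs disagree on the direction of lesion vp, rim vp and rim PS, so establish ours. Plot PS against vp, since adjustment needs overlapping values and roughly straight, parallel trends.
4. Run `mmrm(PS ~ region + vp + us(region | id), data = d)`, then repeat without vp. This respects repeated measures. Report both sets of contrasts, their confidence intervals and the vp effect.
5. Read the two together. Unadjusted contrasts describe leakage per tissue volume, and an excess surviving adjustment suggests greater permeability. Keep a tissue under consideration even if its excess disappears. Lesions can have fewer, wider vessels holding more plasma per unit surface, so adjustment can conceal real damage.
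6. Split vp into patient means and regional deviations, since their effects may differ. Add age, sex and vascular risk factors, which may influence both measures.
7. Calculate depth from voxel distances as d_cortex / (d_cortex + d_ventricle). Divide normal white matter into three equal-volume bands and compare lesions at matching depth, because PS and vp can both rise near the ventricles.
8. Refit with extended Tofts, because Patlak fitting may itself create some coupling between PS and vp.

Favour a tissue whose excess withstands these checks, but call the choice provisional. The evidence for this approach is thin, vp is noisy, and adjustment proves neither an intact barrier nor vessel growth. If the decision requires permeability itself, divide PS by a surface estimate from vessel architecture imaging.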